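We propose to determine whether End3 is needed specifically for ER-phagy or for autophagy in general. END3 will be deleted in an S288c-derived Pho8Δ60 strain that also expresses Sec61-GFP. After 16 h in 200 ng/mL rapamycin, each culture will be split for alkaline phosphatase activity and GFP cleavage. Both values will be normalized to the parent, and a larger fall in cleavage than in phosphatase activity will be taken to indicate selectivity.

Viability will determine whether this comparison is made. Sixteen hours of rapamycin leaves fresh end3Δ too damaged to analyze, and normalizing one readout to the other cannot correct for dying cells. The library strain's better condition is no guide, although that gap has yet to be measured or checked beyond one strain.

We will first count dead cells in two independent knockouts and the parent at 3 and 16 h. If the knockouts survive, both assays will proceed.

If they die, we will treat an End3/Pan1 double-degron strain with 250 μM auxin for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h. Controls will be vehicle, pre-rapamycin and auxin-treated wild-type samples. A valid run requires a rise in the controls and living depleted cells.

That early readout cannot establish selectivity. We will then run the paired 16 h assays in myo5Δ and osh2Δ osh3Δ, which remain assayable and lose ER degradation while retaining bulk autophagy. Any selectivity claim will apply to the contact-site pathway and will not be made for END3 itself.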